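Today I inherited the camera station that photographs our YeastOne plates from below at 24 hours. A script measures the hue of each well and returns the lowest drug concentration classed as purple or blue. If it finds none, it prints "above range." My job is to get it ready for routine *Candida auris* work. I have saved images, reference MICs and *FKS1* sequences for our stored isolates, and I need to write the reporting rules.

A camera sees the same dye I do, so it will be fooled when a wild type stops growing well in caspofungin yet keeps the row pink. I'll route those rows to a person, who will ignore hue and pick the first well whose yeast deposit is about 50% smaller than the control's. The script can keep calling anidulafungin and micafungin by hue, raising a possible *FKS1* mutation alert when either passes 0.25 mg/L. These rules are unproven with our camera, so I'll test them against the sequences and reference MICs.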